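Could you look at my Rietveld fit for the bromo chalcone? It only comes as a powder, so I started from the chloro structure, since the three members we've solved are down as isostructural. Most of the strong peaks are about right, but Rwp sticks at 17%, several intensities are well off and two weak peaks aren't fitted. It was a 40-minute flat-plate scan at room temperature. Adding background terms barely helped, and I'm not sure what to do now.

I'd suspect preferred orientation, plus a minor impurity giving the two peaks. First run a Pawley or Le Bail fit, refining cell and sample displacement.

If Rwp drops sharply, the intensities are the problem. Check that you replaced Cl with Br and lengthened the bond to about 1.90 Å, then try a March-Dollase correction, followed by rigid-body refinement. If Rwp stays high, check the peak shape and compare with Rexp, since noise may limit you.

Compare any leftover peaks with your starting materials. If they remain unexplained, reindex and consider solving afresh in DASH or FOX, because the bromo compound needn't be isostructural.

For your next scan, grind gently and collect for several hours in a spinning capillary. Changed relative intensities would support preferred orientation.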